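Dear student,

Photolabelling is meant to show where a drug binds, by attaching a light-activated mimic to the protein. Customarily, a site counts only if surplus drug keeps the mimic off. But a weak, oily drug may fail to protect a real site, perhaps because both molecules fit there together.

Searches for small regulatory reading frames upstream of plant genes have a similar custom. Candidates joined to the main protein's sequence in distant species are dismissed as annotation errors, although splicing can join real regulators that way too. In both fields, an absolute requirement condemns the unusual cases unheard. Keep that in mind as we turn to your project.

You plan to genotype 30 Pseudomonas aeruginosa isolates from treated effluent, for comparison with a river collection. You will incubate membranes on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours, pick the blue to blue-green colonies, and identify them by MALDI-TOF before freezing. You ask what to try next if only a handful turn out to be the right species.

You would be tempted to insist on a purer blue. But colour is already your protection test, and the colonies left behind are your dismissed reading frames. Tightening the rule would shrink the collection further, and might persuade you that the effluent has little to offer.

The analogy only sends us to the rejects. What lies among them is a fact about this agar: most true effluent colonies have a brown tinge. About four in five of the purely blue or green ones are other organisms.

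Widen your picking from the outset, then, to blue, green, brown and their mixtures. Unlike the biochemist, you have a very cheap second test. Streak each pick directly on the same agar, eight to a plate at most, and incubate identically. About a quarter will fail, possibly because the membrane had sheltered them from the selective agents, but almost every true isolate will regrow. Take about 45 colonies, and send those that return in an accepted colour for MALDI-TOF.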